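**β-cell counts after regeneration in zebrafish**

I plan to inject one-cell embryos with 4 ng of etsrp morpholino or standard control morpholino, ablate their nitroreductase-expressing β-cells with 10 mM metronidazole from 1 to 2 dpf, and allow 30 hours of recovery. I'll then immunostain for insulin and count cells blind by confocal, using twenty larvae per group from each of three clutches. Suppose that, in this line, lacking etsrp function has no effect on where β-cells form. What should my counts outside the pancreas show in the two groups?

If I imagine getting a misleading excess of β-cells outside the pancreas, the step I'd trace it to is the injection. A standard control morpholino accounts for injection and general chemistry, but it can't reproduce the unintended binding of the etsrp sequence. An off-target effect could therefore appear in all three clutches while the controls looked fine.

What would that effect have to do, though? It would need to switch on an insulin-producing programme in the wrong tissue, or carry endocrine cells well away from the islet. The usual off-target effects are p53 activation, cell death, oedema and developmental delay, and 4 ng is a moderate dose. Those might reduce regeneration or shrink the pancreas, but they are unlikely to create distant insulin-positive cells. I can't exclude an unlucky target, but nothing here points to one.

I'd also consider whether I could miscount. Ablation leaves insulin-containing debris that macrophages can carry away, and a delayed or loosely clustered islet could blur the pancreatic boundary. After 30 hours, however, much of the debris should have cleared, and confocal sections should distinguish intact, nucleated cells from fragments. Cells just beside the islet would still be pancreatic. Ablation is common to both groups, so I'd expect these errors to add an occasional doubtful cell at most.

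Given that loss of etsrp doesn't affect where β-cells form in this line, I expect counts outside the pancreas to be zero or close to zero in most larvae of both groups, with no meaningful difference between them. The regenerated cells should lie in or next to the principal islet, even if the morphants show their expected vascular defects or regenerate somewhat fewer cells.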